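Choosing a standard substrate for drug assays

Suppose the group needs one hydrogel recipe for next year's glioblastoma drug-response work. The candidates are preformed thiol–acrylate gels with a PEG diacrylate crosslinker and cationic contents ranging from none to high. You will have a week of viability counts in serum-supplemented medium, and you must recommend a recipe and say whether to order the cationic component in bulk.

1. Cast every candidate from sterile ingredients, including the neutral one, and divide each into rinse-only and treated groups. A ranking from rinsed gels alone makes the cationic component look indispensable.
2. Dialyze the treated group in water for several days, then soak it in 70% ethanol for 1 hour. For unknown reasons, this gives neutral gels around tenfold more live cells at a week, erasing the highly charged gels' lead. Neither step is established alone.
3. Give all gels three PBS washes and 1 hour in medium at 37°C, then seed in one run with plastic controls, so that the groups are comparable.
4. Score live cells, dead cells and shape on days 3 and 7, because recovery is incomplete. Counts trail plastic, weakly charged gels end with mostly round cells, and treated highly charged gels carry more dead ones.
5. Compare the charge gap in both groups before ordering, since the evidence covers one line and gel family. If it persists, keep charged candidates in contention. If it closes, standardize on treated gels and don't buy the component for colonization alone.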